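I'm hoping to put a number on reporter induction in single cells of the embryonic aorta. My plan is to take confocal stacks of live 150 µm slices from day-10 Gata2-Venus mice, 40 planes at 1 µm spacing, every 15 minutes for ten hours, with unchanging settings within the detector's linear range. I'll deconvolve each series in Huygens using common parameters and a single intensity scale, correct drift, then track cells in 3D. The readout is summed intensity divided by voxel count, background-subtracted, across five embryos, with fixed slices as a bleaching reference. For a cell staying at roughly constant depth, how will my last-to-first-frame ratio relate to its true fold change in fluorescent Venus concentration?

The first thing I wonder is whether deconvolution could manufacture a change. It is nonlinear and does alter individual voxels, but mostly by returning blurred light to its source. A cell roughly 10 µm across is much larger than the blur, so most of that redistribution stays inside its mask. With common parameters and one intensity scale, any steady gain cancels in the ratio. To fake a doubling, the gain for the same cell would have to double between frames, whereas I would expect roughly 10% variation, with more for cells near background or beside a bright neighbour. Applying the same masks to the raw stacks would expose those cases.

Next I consider bleaching. Forty-one stacks of 40 planes make about 1,600 scans, so some loss is plausible and would pull the ratio down. The fixed slices show its approximate size, although fixation changes the fluorophore's environment and stops replenishment. If they lose around 10%, that mismatch hardly matters, while a loss of half would call for lower laser power. I would keep automatic bleaching correction off in Huygens so that the loss is not corrected twice.

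Then I ask whether cells rounding up as they leave the endothelium would distort the readout. Summed intensity divided by voxel count measures concentration, so a real volume change is handled properly. Very flat cells suffer some edge dilution, which deserves a look at their masks, but this is unlikely to account for a severalfold induction. Constant depth means that tissue attenuation largely cancels too.

I therefore expect your last-to-first ratio to approximate the true fold change in fluorescent Venus concentration, with any bleaching making it a little lower than it would be without imaging. For a well-segmented cell clearly above background, a true doubling should read close to two, within roughly 10–20%.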